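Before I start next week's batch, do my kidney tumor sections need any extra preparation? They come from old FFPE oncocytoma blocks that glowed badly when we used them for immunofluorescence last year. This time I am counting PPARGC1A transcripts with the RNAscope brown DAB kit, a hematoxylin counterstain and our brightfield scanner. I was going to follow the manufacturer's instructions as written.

Follow the instructions as written, with your usual PPIB and dapB controls. Autofluorescence becomes a problem when it hides fluorescent spots. In an Opal assay, you might need an alkaline peroxide photobleach, placed after AMP3 and before HRP because bleaching ahead of hybridization damages staining. You are reading DAB by transmitted light, however, so last year's glow will not interfere with your images. There is no reason to add a bleach at any stage. Keep the kit's normal peroxide block, which prevents endogenous peroxidase from producing unwanted brown deposit.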